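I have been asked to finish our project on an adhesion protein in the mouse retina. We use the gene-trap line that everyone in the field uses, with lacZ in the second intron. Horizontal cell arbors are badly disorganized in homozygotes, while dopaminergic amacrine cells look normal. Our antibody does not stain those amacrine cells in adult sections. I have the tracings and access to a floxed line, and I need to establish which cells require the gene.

My first instinct is to trace more cells and call the requirement selective. But the coding exons are still there, and splicing around lacZ could supply enough protein for amacrine cells while horizontal cells fail. Tighter error bars would never reveal that.

I need a germline deletion. After checking that recombination disrupts the coding sequence early, I will cross floxed males to Sox2-Cre females, backcross to remove Cre and standardize the background, and intercross. A western blot with a validated antibody must confirm protein loss. Then I will trace both cell types in nulls, trap homozygotes and wild types at matched age and background, keeping heterozygotes separate.

The blank staining needs its own test, since adult sections could miss early or dendritic protein. I will image whole cells across development with a tagged allele, or check single-cell sequencing.

Defects appearing only in nulls would suggest residual function, which I would check by assaying the trap for correctly spliced transcript and full-length protein. For now, I can write only that no amacrine defect was detected with this allele.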